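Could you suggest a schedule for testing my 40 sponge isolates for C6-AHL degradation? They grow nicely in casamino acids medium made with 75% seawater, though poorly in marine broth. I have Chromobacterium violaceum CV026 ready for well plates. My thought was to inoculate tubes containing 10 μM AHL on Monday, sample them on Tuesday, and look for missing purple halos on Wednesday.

Allow one more day so you can get the cells out of that medium. Even when sterile, seawater casamino acids medium can wipe out the halo, making all 40 look active. Grow them without AHL on Monday. On Tuesday, spin down 0.5 mL of each, discard all the medium, and suspend the pellet in 0.5 mL of phosphate-buffered saline with 10 μM C6-AHL. Shake at 30°C beside a cell-free tube of the same solution. Plate the supernatants on Wednesday, and score on Thursday only if that control gives strong purple.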